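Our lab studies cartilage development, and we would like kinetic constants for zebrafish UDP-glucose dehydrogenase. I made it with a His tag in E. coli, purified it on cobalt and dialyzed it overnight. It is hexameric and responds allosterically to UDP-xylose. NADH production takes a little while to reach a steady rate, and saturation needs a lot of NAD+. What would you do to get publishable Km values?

First find out whether something came along from the bacteria. The human enzyme retains the inhibitor UDP-4-keto-xylose through dialysis, which causes a lag and inflates Km. Evidence for other allosteric homologs is preliminary, so test yours.

1. Scan imidazole-free protein at about 7 mg/mL, boil it for one minute, cool, pellet the precipitate and scan again. At 1 cm, supernatant A262/9,820 gives molar nucleotide. Divide the fall in A280 by your protein's own extinction coefficient for molar subunits, since 50,600 is the human value.
2. If occupancy is appreciable, confirm that an aliquot stays soluble and active after exposure to pH 9.2.
3. If it does, reload the cobalt column, wash normally, and pass glycerol-free **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, through it until the 260 nm peak has cleared. Glycerol would complex the borate and lower the pH.
4. Elute, dialyze and repeat the boiling test, extending the wash until occupancy is near zero.

Then see whether the delay has disappeared, and determine your constants with that material. More replicates of an occupied preparation would only reproduce the bias.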